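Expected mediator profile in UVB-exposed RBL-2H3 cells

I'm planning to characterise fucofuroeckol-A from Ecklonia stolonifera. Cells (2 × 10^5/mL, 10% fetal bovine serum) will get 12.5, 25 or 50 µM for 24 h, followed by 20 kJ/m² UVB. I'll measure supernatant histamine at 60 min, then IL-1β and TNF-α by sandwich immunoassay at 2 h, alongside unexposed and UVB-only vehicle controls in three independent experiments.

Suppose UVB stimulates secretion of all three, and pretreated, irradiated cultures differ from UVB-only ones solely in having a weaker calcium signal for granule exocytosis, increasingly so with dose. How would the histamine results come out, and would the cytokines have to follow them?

I start with where each mediator comes from. Histamine is already stored in granules, and its release depends on calcium-triggered fusion, so weakening that signal should reduce what reaches the supernatant by 60 minutes. IL-1β needs precursor synthesis and cleavage, and leaves by an unconventional route. TNF-α sits between the two, since mast cells can store some in granules but also make it afresh and export it independently of degranulation. Two hours is long enough for new synthesis to contribute.

I wonder whether calcium ties them together anyway, because it also supports cytokine transcription through calcineurin and NFAT. A general suppression of calcium signalling could lower all three. But the supposed difference is confined to the signal for granule exocytosis, which leaves UVB-driven stress kinase signalling, NF-κB and IL-1β processing intact. For TNF-α to track histamine closely, most of its two-hour output would have to come from granules, and nothing here establishes that.

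I also consider leakage, since 20 kJ/m² is a heavy UVB dose and damaged cells spill histamine regardless of calcium. Leakage would have to supply most of the signal to hide the inhibition. Given that UVB is stimulating secretion and damage is the same across irradiated groups, I would expect it at most to raise the floor. LDH release at the sampling times would show by how much.

So I expect histamine to be highest with UVB alone and progressively lower at 12.5, 25 and 50 µM, approaching the unexposed baseline without necessarily reaching it. The cytokines would not have to follow. Under this supposition, IL-1β should stay near its UVB-only level, while TNF-α should fall only to the extent that it comes from granules. If both fell strongly in the real experiment, I would suspect a broader action than reduced granule exocytosis.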